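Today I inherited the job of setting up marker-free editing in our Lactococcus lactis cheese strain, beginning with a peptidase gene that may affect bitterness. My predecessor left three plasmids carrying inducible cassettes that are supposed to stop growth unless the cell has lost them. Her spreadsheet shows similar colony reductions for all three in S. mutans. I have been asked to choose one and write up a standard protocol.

I am tempted to take whichever plasmid is easiest to prepare, but that spreadsheet could hide an enormous difference. Xylose-inducible fst-sm cassettes carrying XylR(A7S) or XylR(A7T) look the same in S. mutans. In S. gordonii, A7T selects about a thousandfold and A7S hardly at all. That is known for just one strain and predicts nothing about Lactococcus, but it tells me that all three of mine might fail.

First I will sequence each repressor, promoter, ribosome binding site, and growth-inhibiting gene, so that I know what I am comparing. I will also search our strain, including its plasmids, for a matching antitoxin.

Then I will put all three separately into the peptidase locus and plate dilutions of several clones with and without inducer. I want uninduced CFU/mL divided by induced CFU/mL to reach 1,000, with no growth defect beforehand. If the ratios sit near one, I will seek other variants and use a second locus to separate site from host. My protocol will specify the exact allele, strain, and site tested.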